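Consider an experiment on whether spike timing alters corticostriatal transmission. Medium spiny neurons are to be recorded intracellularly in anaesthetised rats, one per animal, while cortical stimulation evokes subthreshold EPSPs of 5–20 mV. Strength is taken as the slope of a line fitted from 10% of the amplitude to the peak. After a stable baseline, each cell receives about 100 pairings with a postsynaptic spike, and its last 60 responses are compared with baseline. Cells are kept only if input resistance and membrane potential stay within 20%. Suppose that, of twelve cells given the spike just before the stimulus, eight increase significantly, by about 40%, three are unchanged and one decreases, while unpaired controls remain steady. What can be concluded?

Let's start with what we are measuring. A line fitted from 10% of the amplitude to the peak roughly tracks amplitude divided by rise time, so could slope classify cells differently from peak or area? For a borderline cell it could. But to get a 40% increase with no growth in amplitude, we would need the rise time to shorten by nearly 30%, in eight paired cells and not in controls. That is unlikely, and area would be more contaminated by late network activity anyway.

Could drift within our 20% limits explain it? Membrane potential changes the driving force, but a shift of even 10 mV from roughly −80 mV alters it by only about 12%. Rising slope is also fairly insensitive to input resistance, and our unpaired controls stayed steady under the same criteria.

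So we can conclude that spike-before-stimulus pairing predominantly potentiates corticostriatal responses in these anaesthetised rats, by about 40% in eight of twelve cells, lasting to the end of the recording. The three unchanged cells and one depressed cell show that the outcome varies. The direction is consistent with an anti-Hebbian rule, although we would need reversed or widely separated pairings to show that the order itself is decisive.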